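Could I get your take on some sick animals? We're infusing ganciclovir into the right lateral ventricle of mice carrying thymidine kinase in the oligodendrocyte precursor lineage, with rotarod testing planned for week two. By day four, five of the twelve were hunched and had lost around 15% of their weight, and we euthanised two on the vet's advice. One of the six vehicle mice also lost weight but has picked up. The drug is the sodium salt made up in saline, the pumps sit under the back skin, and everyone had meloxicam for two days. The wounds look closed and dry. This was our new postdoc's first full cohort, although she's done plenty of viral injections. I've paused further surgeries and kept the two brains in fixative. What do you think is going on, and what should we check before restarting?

My best bet is the infusate. Ganciclovir sodium is strongly alkaline, around pH 11 at stock strength, and saline barely buffers it, so your vehicle probably isn't a matched control.

1. Measure the leftover solution's pH and recheck the concentration and pump rate. Remake it at the lowest effective dose, near pH 7.4, and watch for crystals over several days at 37°C, since neutralising reduces solubility.
2. Consider the ablation itself, or TK expression in other cells such as pericytes. Precursors dividing to replace lost neighbours become vulnerable too, so in rats high doses can remove nearly all hippocampal precursors within two days. That varies between setups and may not hold in your mice, so count precursors in the fixed brains. Illness only in TK carriers would point here and call for a shorter infusion or lower dose, though the latter may only delay the loss.
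3. Surgical injury or infection is possible, given the vehicle mouse, though brief weight loss is common. Watch one implantation together, checking depth, asepsis and tubing tension.

Section both brains for H&E, Iba1 and PDGFRα. Ventricular lining damage suggests chemical injury, neutrophils raise concern for infection, and a misplaced track or haemorrhage suggests surgery. Precursor loss without those signs favours ablation, which can itself bring inflammation and neuronal loss.

Meanwhile, weigh the survivors daily, provide warmth, fluids and wet mash, and agree analgesia, endpoints and possible pump removal with the vet. Rotarod results from this cohort will be confounded by sickness.

Restart with three or four mice each of TK-positive with drug, TK-negative with drug, and pH-matched vehicle, followed for at least a week.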